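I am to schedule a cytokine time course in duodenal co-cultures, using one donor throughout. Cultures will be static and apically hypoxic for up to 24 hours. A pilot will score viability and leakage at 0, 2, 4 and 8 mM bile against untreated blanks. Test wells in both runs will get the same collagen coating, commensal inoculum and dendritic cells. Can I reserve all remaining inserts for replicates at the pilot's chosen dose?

Donor variation is the obvious worry, but my donor never changes.

I am, however, carrying a tolerance result from one preparation to another. That can understate what cells will bear if the first lacks something protective. Wheat chilled artificially and grown indoors can lose its field resistance to bunt fungus, probably owing to the prolonged cold. My equivalent would be a sterile pilot, since bile alone can wreck hypoxic epithelium that stays whole with bile and commensals together.

But what does this pilot omit? Its test wells have the bacteria, immune cells and oxygen conditions of the final run, so it already measures the tolerance I need. I'll take the passing dose nearest 4 mM and book the remaining inserts as replicates.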